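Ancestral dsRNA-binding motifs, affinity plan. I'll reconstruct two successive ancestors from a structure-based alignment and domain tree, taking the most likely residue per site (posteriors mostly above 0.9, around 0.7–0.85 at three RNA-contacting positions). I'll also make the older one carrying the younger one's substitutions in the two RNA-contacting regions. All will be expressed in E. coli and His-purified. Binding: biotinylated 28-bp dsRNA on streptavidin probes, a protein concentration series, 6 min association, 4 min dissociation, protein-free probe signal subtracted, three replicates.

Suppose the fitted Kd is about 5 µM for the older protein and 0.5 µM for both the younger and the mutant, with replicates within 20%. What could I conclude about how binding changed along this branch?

A tenfold change in Kd is about 1.4 kcal/mol, well beyond your replicate scatter, so the question is whether something systematic could produce it.

The three less certain RNA-contacting residues deserve a look. Treating them as independent, the chance that all three are right is roughly 35–60%, so one wrong call is quite possible. To erase your result, though, that error would have to shift one ancestor nearly tenfold relative to the other. Runner-up residues are often chemically similar, and an error shared by both ancestors would tend to shift them together. The concern is mainly an ambiguous site that also changes along this branch, where the alternative is the other ancestor's residue or has a different charge. Each call is still clearly favoured, so I would expect some uncertainty in the size of the gain, with its disappearance much less likely. If a site fits that description, make the alternative, because your swap mutant inherits the same calls and cannot test them.

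Your protein-free reference corrects drift, but it does not correct protein sticking to the probe, which basic domains can do at micromolar concentrations. To create this result, sticking would have to supply much of the response and differ substantially between closely related proteins. That is less likely than a change in RNA binding caused by substitutions at the RNA interface, and running the top concentration on an RNA-free probe would check it easily.

You could reasonably conclude that affinity for this dsRNA rose about tenfold along the branch, and that the substitutions in the two RNA-contacting regions are sufficient to reproduce the whole gain in the older background. Report the values as apparent Kds for the most likely reconstructions, since a 28-bp duplex offers overlapping sites. The experiment would not identify which individual substitutions matter or show that selection favoured the tighter binding.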